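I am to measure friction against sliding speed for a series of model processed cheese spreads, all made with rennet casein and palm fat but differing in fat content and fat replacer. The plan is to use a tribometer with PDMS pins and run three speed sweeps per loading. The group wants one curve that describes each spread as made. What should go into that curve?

Averaging everything would mix intact and sheared spread. In these spreads, the boundary friction peak gets lower and narrower after one sweep, though it changes less when corn dextrin alone replaces fat. Pooling would therefore distort the recipes unequally, and dropping sweep one would lose the state I want.

I'll load fresh aliquots on clean surfaces and average each sweep number separately. If the high peak fails to return on cleaned, reused pins, I'll condition them and retest. Otherwise, the mean first sweep represents each spread, and I'll report sweeps two and three separately.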